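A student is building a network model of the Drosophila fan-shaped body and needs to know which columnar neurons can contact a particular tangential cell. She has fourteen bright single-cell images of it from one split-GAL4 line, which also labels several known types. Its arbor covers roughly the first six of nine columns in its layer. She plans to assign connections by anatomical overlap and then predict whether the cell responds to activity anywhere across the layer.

**1. The usual approach is to average the arbors and set connections outside that average to zero. What is its flaw?**

It treats fourteen cells as independent evidence of normal shape, although they share a driver, and a driver can apparently truncate the arbors it labels. More brains would repeat that error. Brightness argues against overlooked branches but says nothing about normal growth. If this cell normally spans the layer, her model would omit a third of its territory and predict a blind region that ordinary flies lack.

**2. What should she do before assigning connections?**

First, she should divide each arbor's width by the layer's width and locate its edges against a neuropil counterstain. Variable edges that ignore anatomical boundaries are suspicious, though consistent ones prove nothing.

Next, she should measure the known types in this line, including those in brains discarded for multiple labeled cells, and compare them with the same types in other lines. Several types shortened only here would implicate the line.

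Most importantly, she should find the target with another driver, preferably sharing neither hemidriver, using the same reporter and protocol. An electron microscopy reconstruction from another genotype also serves. She must match it by soma, tract and other arbors, since width is the feature in dispute.

**3. What goes into the model and the report?**

If the independent source reproduces partial coverage, she keeps six columns. If it shows a full arbor, she uses nine. Without confirmation, she runs both versions and trusts the blind region no more than the anatomy behind it. She then reports fourteen cells from one line, calls the coverage line-specific and possibly underestimated, and treats the form as putative, without defining a type by its shortness.

No standard correction can replace these checks. Evidence for truncation is thin and qualitative, driver toxicity is an untested explanation, and the frequency and typical loss are unknown.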